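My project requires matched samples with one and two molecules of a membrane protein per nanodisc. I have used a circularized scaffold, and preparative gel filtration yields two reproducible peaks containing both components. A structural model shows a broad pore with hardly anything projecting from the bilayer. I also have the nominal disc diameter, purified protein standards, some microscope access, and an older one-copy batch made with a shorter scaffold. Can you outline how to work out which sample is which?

Start with how much room the protein has. Your scaffold caps the disc's perimeter, so a second molecule must displace lipid. The resulting particle can be smaller than a lipid-filled one-copy disc, and giving the first peak more copies could swap your samples.

1. Take about 2 nm off the nominal diameter to get the bilayer width. If two molecules from your model, placed side by side, reach or exceed that width, expect pairs to form oval discs with little lipid.

2. Calculate N = 2(A − nP)/a for n = 1 and n = 2. N is the number of lipids left, A is the area enclosed by the belt, P is one protein's footprint, and a is about 0.6 nm² per lipid. Include the pore in P, since it excludes lipid without adding protein mass. An oval encloses less area, so treat the two-copy result as an upper estimate.

3. If the second molecule removes much of the lipid, tentatively call the later peak two-copy, since your protein adds little external bulk. Do this even if that peak overlaps your older batch, because different scaffolds can give the same elution volume with different occupancies. The ordinary order may hold if the disc is roomy or the early material is aggregated.

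4. Make cryo-EM grids from each peak separately and count molecules in the class averages. Also run both pools on a gel beside known amounts of protein and scaffold, then double the protein-to-scaffold molar ratio to get copies per disc. Total mass alone may miss the difference.

5. Image the older batch as well. It may have contracted below its nominal diameter, lost most of its lipid, or squeezed the protein into another conformation.

Let the counts settle the matter, because the reversal rests on sparse evidence and its mechanism is inferred.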